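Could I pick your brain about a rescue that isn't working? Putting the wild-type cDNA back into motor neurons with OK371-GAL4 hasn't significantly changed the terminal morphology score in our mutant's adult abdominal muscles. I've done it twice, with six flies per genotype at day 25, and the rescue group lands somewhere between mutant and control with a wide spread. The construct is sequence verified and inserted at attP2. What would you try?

My best bet is a partial rescue that six flies can't resolve. Use your existing variance to size one decisive experiment, probably 15 to 20 flies per genotype. Score several terminals per fly blind, in the same muscle and segment, and average per animal. Compare rescue against mutants carrying the driver alone and UAS alone, since leaky expression can shrink the difference. A continuous measure such as bouton number may also be more sensitive.

If rescue remains incomplete, I'd check these in order:

- Expression may be weak or patchy by day 25. Cross OK371 to UAS-mCD8-GFP to inspect those terminals, and stain for your protein if possible. If it is low, add a second UAS copy or try D42 or nSyb-GAL4.
- The gene may also be needed in muscle or glia. Compare Mef2-GAL4, repo-GAL4 and a ubiquitous driver.
- A background mutation may contribute. Test your allele over a deficiency or an independent allele.
- The dose or isoform may be wrong. Drive the cDNA in wild type to see whether excess protein itself disturbs terminals.

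Start the reporter and ubiquitous crosses now so everything ages together, and collect some flies at day 3 to distinguish failed development from failed maintenance. If no driver works, a genomic rescue construct is the best fallback because it supplies native levels and isoforms.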